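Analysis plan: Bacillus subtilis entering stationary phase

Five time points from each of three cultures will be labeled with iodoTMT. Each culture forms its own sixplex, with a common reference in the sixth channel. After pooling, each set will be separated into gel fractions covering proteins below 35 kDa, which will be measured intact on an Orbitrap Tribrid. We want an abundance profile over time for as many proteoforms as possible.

**Acquisition.** Every selected precursor will receive a CID scan at 25% normalized collision energy for identification and an HCD scan at 80% for quantification. A single stepped HCD scan at 30/40/50% is too gentle for efficient reporter release from undigested proteins, and fractionation does not change that. It would probably give full profiles for only a quarter of cysteine-containing identifications, however accurate those profiles looked. Paired scans should about double the usable profiles while sacrificing nearly a third of identifications.

**Processing.** Within each run, FLASHDeconv will combine reporters from scans whose deconvolved precursor masses agree within 10 ppm and 30 seconds, whether identified or not. We will retain cysteine-containing proteoforms with all six reporters and divide each time point by the reference.

**Expected yield.** For each set, we will budget identifications × cysteine-containing fraction × reporter completeness, starting with 0.4 and 0.6 for the two fractions. Fewer proteoforms will be complete in all three sets.

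**Verification.** These energies have not been widely optimized. We will run one fraction first, count completeness among its cysteine-containing identifications, and revise the budget.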